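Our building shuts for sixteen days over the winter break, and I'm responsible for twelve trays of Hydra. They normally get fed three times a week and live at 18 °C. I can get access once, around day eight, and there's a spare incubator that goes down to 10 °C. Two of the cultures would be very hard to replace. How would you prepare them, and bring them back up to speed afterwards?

Healthy Hydra tolerate sixteen days unfed, so I'd leave most at 18 °C. Fouled water is the bigger risk.

Feed normally until two days before closing, then thin them into clean trays of fresh, deep medium, loosely covered. Split each precious culture between two incubators, with the spare at about 15 °C, and give a colleague backups. Avoid 10 °C unless tested on your strains, especially with Hydra oligactis, which turns sexual in the cold and can decline.

On day eight, change the medium and remove dead animals. Feed only if you can stay to rinse several hours later.

Afterwards, give fresh medium and a light meal, then resume your usual schedule. Expect smaller, paler polyps, and allow one to two weeks for budding to recover before experiments.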